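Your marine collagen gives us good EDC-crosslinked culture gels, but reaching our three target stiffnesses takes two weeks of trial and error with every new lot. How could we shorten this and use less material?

I'd replace the trial and error with one small calibration against a retained reference lot, followed by one confirmation run. That should take about four or five working days.

1. Match the starting solutions. Differences in dissolved collagen and acidity are likely to explain much of the variation. Clarify each stock, measure its concentration by hydroxyproline or a collagen-calibrated biuret assay, and bring it to the same concentration and pH. If acetic acid is present, dialyze into dilute HCl, since acetate consumes EDC.

2. Fix the reaction conditions. Keep any buffer, salt, NHS ratio, temperature and curing time constant, and dissolve EDC just before use from dry aliquots. If you gel acidic collagen directly, leave it unneutralized and try an NHS:EDC molar ratio of 0.1. At 0.5 to 1, stiffness can follow dose irregularly, which spoils interpolation. Keep stocks cold, as marine collagen can denature near room temperature.

3. Cast five EDC doses in duplicate, from just below your usual softest dose to above your stiffest. For 3 mg/mL acidic collagen at the 0.1 ratio, spread them over about 22 to 100 mM, since gels become unstable near 10 mM and gain little stiffness above 100 mM. That window is for tilapia collagen, so check it on your reference lot first. Include the old lot at your middle recipe in each calibration. If that control is also off, check the reagents and measurement before adjusting for the new lot.

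4. Use small samples. An 8 mm rheometer plate needs only about 50 µL at a 1 mm gap. Very soft gels give a better signal with a 20 mm plate, which needs about 160 µL at 0.5 mm. Ten 200 µL gels at 3 mg/mL use just 6 mg.

5. Plot modulus against dose, interpolate your three targets between neighboring points on the rising part, and confirm each in triplicate after equilibration in medium at culture temperature. If the curve plateaus below your highest target, raise the collagen concentration, since more EDC will do little.

Keep the curves. If their shapes agree across three or four lots, two doses and the reference may be enough for later ones.

The biggest saving may be changing lots less often. Ask about reserving six to twelve months' supply, within its shelf life, and request a sample and certificate of analysis for the next lot while you still have the current one.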